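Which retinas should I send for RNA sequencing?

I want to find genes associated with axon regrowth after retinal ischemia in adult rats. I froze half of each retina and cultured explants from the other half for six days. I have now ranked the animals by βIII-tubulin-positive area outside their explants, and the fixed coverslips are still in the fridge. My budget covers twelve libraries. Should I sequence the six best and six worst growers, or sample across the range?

Best answer: Check the ranking before choosing either design. Ischemia makes more Müller cells and astrocytes leave explants, and some express βIII-tubulin. Your best growers might simply have shed the most glia, sending you after genes for glial activation.

Restain those coverslips for the glial marker GFAP. With sample identities hidden, count thin, continuous, tubulin-positive, GFAP-negative fibers crossing a line 200 µm from the explant edge. Use confocal sections to distinguish axons lying on glia. Average the counts for each retina, rank the animals again, and select your samples from that ranking.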